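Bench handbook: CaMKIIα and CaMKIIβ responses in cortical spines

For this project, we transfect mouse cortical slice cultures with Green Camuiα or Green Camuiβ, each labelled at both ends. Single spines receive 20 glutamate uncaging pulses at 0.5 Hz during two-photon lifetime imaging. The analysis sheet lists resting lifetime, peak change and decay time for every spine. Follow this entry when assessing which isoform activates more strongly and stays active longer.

A quick comparison could credit β with weak, brief activity that really comes from its tags. This design preserves α holoenzymes but appears to disrupt β, depriving subunits of the neighbours that phosphorylate them and prolong activity. Rescaling traces cannot repair that.

1. Express each sensor and its singly tagged reference separately in HEK293 cells for two days, because each isoform needs its own standard.
2. Sonicate in buffered saline, ultracentrifuge, and separate on Superose 6 (475 nm excitation, 507 nm emission). This check matters most, because peak area eluting after the reference reveals smaller species.
3. Run a denaturing gel, since fragments also elute late.
4. Image mutants lacking the autophosphorylation site, because unchanged decay suggests that sustained activity was already missing.
5. Correct poor assembly with new linkers or untagged subunits, then repeat sizing and imaging. A difference that vanishes was probably artificial.
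6. Calibrate amplitudes, since signal size also depends on the fluorophores.

The defect is known from cell-line lysate, and its effect in spines is inferred. Pending validation, report sensor differences and mention assembly as a possible explanation.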